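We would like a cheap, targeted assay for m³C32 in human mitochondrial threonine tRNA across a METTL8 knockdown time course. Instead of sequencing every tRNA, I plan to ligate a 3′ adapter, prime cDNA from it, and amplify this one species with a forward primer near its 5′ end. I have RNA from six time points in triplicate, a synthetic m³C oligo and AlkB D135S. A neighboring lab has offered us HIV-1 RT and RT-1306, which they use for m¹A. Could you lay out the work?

Build the assay around ProtoScript II. A cDNA that stops at position 32 lacks your forward primer site and vanishes during PCR, so you need both bypass and misincorporation. ProtoScript II provides both at m³C, even though it comes from M-MuLV. Expect fewer stops than with HIV-1 RT and similar or slightly higher mutation than with either offered enzyme. Being error-prone or good at m¹A does not establish how an enzyme treats your base.

1. Add the synthetic oligo to each sample, then ligate the 3′ adapter.
2. Give about two-thirds of the ligated RNA two hours with AlkB D135S at 25 °C. Split what remains into untreated replicates.
3. Set up ProtoScript II in the buffer it comes with, adding 1 mM dNTPs and 10 mM DTT. Allow one hour at 42 °C and a further 16 hours at 35 °C. Whether the overnight period helps is unknown.
4. In a pilot, ligate a second adapter to some of the cDNA, because amplicons cannot reveal stops. Sort oligo reads into those ending before the site, ending just after copying it, or continuing. Divide mutated continuing reads by the total of all three classes. Include the borrowed enzymes if you wish, since the preference has narrow support and could change with sequence context or additional magnesium.
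5. Amplify and sequence your target, keeping both primers clear of position 32.
6. Divide non-C calls by coverage at that position, expecting mostly T. Calculate AlkB sensitivity as 1 − (treated rate / untreated rate).
7. Require at least 20 reads, 20% mutation and 50% sensitivity in the starting sample. Roughly three-quarters of its reads may be mutated, with almost none after AlkB. Follow the site through later samples even if it drops below the cutoff.

Report each time point relative to the start. Converting those rates into the percentage of methylated molecules would require calibration standards.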